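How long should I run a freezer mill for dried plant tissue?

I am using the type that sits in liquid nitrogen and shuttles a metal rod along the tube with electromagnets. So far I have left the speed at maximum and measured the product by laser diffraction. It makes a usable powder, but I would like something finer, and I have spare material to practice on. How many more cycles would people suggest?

Try slowing it down first. These mills can grind best at a middling speed, while the maximum may leave powder around twice as coarse even after extra cycles.

Run identical loads at 8, 10, 12 and 15 per second, each for four 3-minute cycles. Pick whichever gives the smallest surface-weighted mean, shown as D[3,2] on your report. Then adjust the time at that speed, stopping where size stops improving. This behavior is not widely documented, so recheck your winner and the adjacent speeds on new loads.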